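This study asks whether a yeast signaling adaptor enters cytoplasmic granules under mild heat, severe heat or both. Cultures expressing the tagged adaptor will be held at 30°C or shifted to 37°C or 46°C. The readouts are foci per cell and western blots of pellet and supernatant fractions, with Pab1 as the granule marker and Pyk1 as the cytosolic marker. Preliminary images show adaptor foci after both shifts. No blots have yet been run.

The primary comparison will pair native with crosslinked material at every temperature. Native lysis can strip proteins from mild-heat foci, making recruitment appear exclusive to severe heat. Pab1 sedimentation will not count as proof of adaptor retention, because it can persist despite such losses.

Cultures will be halved immediately after stress. One portion will be harvested directly. The other will receive 1% formaldehyde for 1 hour on ice, then 0.1 M glycine and a wash. Lysates will be cleared at 2,000 × g and fractionated at 10,000 × g, each for 10 minutes at 4°C. Fractions will be heated in sample buffer for 20 minutes at 95°C.

Enrichment is defined as E = (pellet/supernatant after heat) ÷ (pellet/supernatant in identically processed 30°C cells). Native E reproducibly above 1 will indicate stable association. Foci with E above 1 only after fixation will be scored as probably labile. Native results alone will never establish absence.

Because the fixation conditions have little validation, Pyk1 pelleting will prompt lighter fixation and a check for intact cells. Granule identity will require colocalization at each temperature.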